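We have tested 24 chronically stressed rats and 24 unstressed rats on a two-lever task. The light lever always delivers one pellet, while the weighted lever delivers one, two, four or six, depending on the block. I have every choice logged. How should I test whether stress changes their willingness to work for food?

First count, by group, the rats that always pick the weighted lever, even for one pellet, and compare those rates with Fisher's exact test. A surplus among stressed rats would inflate their low-reward effort and could conceal a high-reward deficit in the others. Random effects may not absorb such animals.

Fit your stress-by-reward mixed logistic model with and without them, naming the primary fit beforehand. Report the counts and both fits, because exclusion itself lowers a group's mean. This concern comes from mixed human evidence, so let your counts show whether it applies to rats.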